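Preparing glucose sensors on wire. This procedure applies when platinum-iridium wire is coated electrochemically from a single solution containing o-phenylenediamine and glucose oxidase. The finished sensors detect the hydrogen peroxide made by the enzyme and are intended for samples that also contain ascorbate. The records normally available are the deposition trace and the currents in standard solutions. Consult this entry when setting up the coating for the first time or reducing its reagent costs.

The customary economy is to dilute the monomer and confirm that the film still blocks ascorbate. That test can pass a nearly useless sensor, because a few millimolar monomer seals the wire while possibly trapping very little active enzyme. A higher enzyme-to-monomer ratio does not ensure better loading.

1. Begin with 300 mM monomer, depositing at +0.7 V versus saturated calomel for 15 minutes. This concentration matters most, since going down to 10 mM can cost well over nine-tenths of the sensitivity.
2. Save on enzyme first. With concentrated monomer, 1 mg/mL should serve as well as 5 mg/mL.
3. Try distilled water without added electrolyte. Sealing takes minutes instead of seconds, but relative interference can fall severalfold. Potassium chloride can cost about half the sensitivity.
4. Calibrate several electrodes per recipe toward glucose saturation, and fit current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM. Low Jmax suggests scarce active enzyme, and high KM suggests hindered access.
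5. Divide each electrode's glucose slope by its hydrogen peroxide slope, expecting about 2%. A low ratio with a normal peroxide response points to the enzyme.
6. Divide coated by bare current in 1 mM ascorbate, expecting 0.1–0.3%. This requires a reading before coating. Test lower concentrations too, because the response is nonlinear and rankings can reverse.
7. Select the lowest ratio of ascorbate current to glucose current, at 1 mM each or at sample concentrations. This captures both enzyme loss and leakage. Ignore how fast the deposition current decays, which does not predict blocking.
8. Dilute the monomer only in steps, against 300 mM controls. Results differ between laboratories and the minimum adequate concentration is unknown, so confirm the trend in your own format. Check long-term stability separately.

The concern about dilution need not apply to enzyme-free films or to enzyme crosslinked on afterward.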